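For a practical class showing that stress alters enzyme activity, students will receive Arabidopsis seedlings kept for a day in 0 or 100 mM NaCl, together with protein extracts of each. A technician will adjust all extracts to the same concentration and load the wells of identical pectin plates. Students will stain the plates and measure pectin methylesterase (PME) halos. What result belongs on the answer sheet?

Comments: Beginners' pipetting is no concern, since the technician does the loading. Notice, though, that the stress stays behind in the culture dish while the enzyme moves to the plate. A protein tuned by its surroundings takes on whatever rate its new ones allow. Both PME samples will thus give much the same halo, and the class will wrongly learn that salt does nothing.

Salt seems to stimulate PME that the plant has already made, so build the exercise around that.

1. Have the technician extract in 500 mM KCl, avoiding NaCl.
2. Give each pair the same extract, at 5 µg per well, on one ordinary gel and one with 100 mM NaCl added, each with a boiled control. The expected answer is a bigger halo with salt.
3. Supply a 2F4 antibody blot of pectin from both sets of seedlings, so that students can check for de-esterification in the plant.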